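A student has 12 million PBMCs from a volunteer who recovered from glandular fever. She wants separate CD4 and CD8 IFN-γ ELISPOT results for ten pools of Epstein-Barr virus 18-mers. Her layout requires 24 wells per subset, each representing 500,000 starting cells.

**How can she fill the layout?**

She should perform one anti-CD8 Dynabead separation, resuspend both fractions in 2.4 ml each, and plate 100 µl per well. Depleting two halves would fill only 12 wells apiece.

**Must she detach the CD8 cells or add presenting cells?**

No. On their beads, they yield roughly as many spots as CD4-depleted PBMCs, given 3.3 µg/ml of each peptide.

**Can CD4 cells be treated likewise?**

No. Keep them unbound, at 0.33 µg/ml. Either bead selection or the higher dose may cost two-thirds of their spots, a tentative estimate worth checking in known responders.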